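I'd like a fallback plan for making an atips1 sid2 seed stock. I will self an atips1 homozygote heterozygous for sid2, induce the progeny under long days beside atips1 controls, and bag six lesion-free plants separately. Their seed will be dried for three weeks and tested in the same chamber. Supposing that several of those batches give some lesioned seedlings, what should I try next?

Look first at how the parents were chosen. Selecting by appearance gives true-breeding stock only if heterozygotes look different from the homozygotes you want. An allele that is recessive elsewhere may not provide that distinction, because one working copy may supply too little signal to trigger the trait being scored.

Your clean parents could thus include heterozygotes, whose offspring regain two functional copies a quarter of the time. Blaming stray pollen and picking six more by eye would cost another generation with no better odds.

In atips1, sid2 does act as a dominant suppressor, probably through a salicylic acid threshold. Selfing gives three clean plants per lesioned one, and two thirds of the clean plants are heterozygous. Expect about four of your six batches to segregate.

Next, genotype clean seedlings at SID2 by PCR. Include some lesioned siblings, which should have two functional copies. A batch with no lesioned seedlings is the best place to start, but even in a segregating batch about a third of the clean plants will be homozygous. Bulk seed only from confirmed double homozygotes.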